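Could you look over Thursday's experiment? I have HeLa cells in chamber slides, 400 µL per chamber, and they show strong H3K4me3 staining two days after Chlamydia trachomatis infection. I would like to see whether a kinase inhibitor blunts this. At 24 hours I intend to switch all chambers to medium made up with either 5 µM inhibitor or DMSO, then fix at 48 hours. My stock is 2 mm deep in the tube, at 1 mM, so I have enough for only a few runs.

Skip the switch. Fresh medium at 24 hours itself dampens the later hypermethylation, so your DMSO comparison would be fair, but on a signal you had unknowingly shrunk.

Instead, draw 100 µL from each chamber, mix in 2 µL of stock or DMSO, put it back and rock the slide. Add untouched and fresh-medium-only chambers, with mock-infected partners for everything.

The untouched infected chambers show your full phenotype. Direct dosing should preserve it, but verify that the DMSO chambers match them. The fed chambers show what switching would have cost. Then compare inhibitor with DMSO.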